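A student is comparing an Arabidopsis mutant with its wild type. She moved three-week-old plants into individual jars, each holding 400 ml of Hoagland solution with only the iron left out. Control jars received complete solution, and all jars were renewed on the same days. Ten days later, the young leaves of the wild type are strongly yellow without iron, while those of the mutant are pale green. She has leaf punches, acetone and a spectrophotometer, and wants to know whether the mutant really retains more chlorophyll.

**Question 1. Could the way the plants were housed explain the greener mutant?**

No. That concern arises when one group has more plants per volume, or a solution diluted in both manganese and zinc. Iron starvation induces uptake systems that also admit these metals, and their accumulation appears to worsen yellowing. Plants with a smaller share can therefore look tolerant.

Supply per plant is concentration × volume ÷ plant number. Here every plant had its own 400 ml, with normal manganese, zinc and sulphate and the same renewal schedule. Supply was equal and suited to strong chlorosis, so the ordinary comparison is valid.

**Question 2. How should she measure the difference?**

1. Punch discs of known area from young leaves formed during treatment, sampling both genotypes with and without iron.
2. Extract each plant's discs in a measured volume of pure acetone in darkness.
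3. Read absorbance at 661.6 and 644.8 nm against an acetone blank.
4. Calculate total chlorophyll in µg/ml as 7.05 × A661.6 + 18.09 × A644.8.
5. Multiply by extract volume and divide by total disc area.
6. Express each starved plant's value as a fraction of the mean for its own genotype with iron.
7. With jars as replicates, test the interaction between genotype and iron supply on log-transformed chlorophyll per area. This asks whether the proportional loss differs.

**Question 3. What can she conclude if the mutant retains a clearly larger fraction?**

She can report that it develops less iron-deficiency chlorosis under these conditions. She needs no density correction and no repeat in different containers to say so. The mechanism is a separate question, since greener leaves need not hold more iron. Measuring leaf iron, manganese and zinc would be a sensible start if she later wants to explain the phenotype.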